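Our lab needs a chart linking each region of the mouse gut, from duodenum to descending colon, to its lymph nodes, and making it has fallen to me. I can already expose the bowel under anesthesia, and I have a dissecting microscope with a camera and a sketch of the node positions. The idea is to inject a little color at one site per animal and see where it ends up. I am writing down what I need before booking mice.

First I must get black Chinese calligraphy ink, ideally AMI, because the tracer decides whether this works. It holds to the injection site and arrives at the node within seconds. I cannot let purchasing substitute India ink, which, like graphite, leaves a local blot and no visible drainage. Evans blue and Chicago blue at 2% have the opposite fault, spreading until each region seems to feed extra nodes.

The support for this is qualitative, with a single brand behind each ink, so my bottle gets an ileal trial. With no established dilution, I will use it straight. It passes if the deposit stays small and a lymphatic and node turn dark within a minute.

For each mouse, I will have the nodes in view and the camera running before I inject, or I could miss the filling. I will advance a 29G needle horizontally, bevel up, and give 10 µl. A little pocket under the serosa tells me I am outside the lumen. Then I will follow the black vessel and photograph its node at sixty seconds. If pockets look right but nothing moves, I will replace the ink before doubting my hands or the animal.

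Numbering the four small-intestinal nodes from the proximal end, I expect the duodenum to reach node one, the upper jejunum one and two, the lower jejunum three and four, and the ileum four. The caecum and ascending colon should reach the separate large node nearest the caecum. The transverse colon should reach a smaller colonic node, and the descending colon the caudal node.

Finally, I will book additional mice for fluorescent antigen injections at matching sites, with flow cytometry 24 hours later. Only the charted nodes should contain labeled dendritic cells. Every node gets its own tube, as pooling could cut the signal to about a quarter.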